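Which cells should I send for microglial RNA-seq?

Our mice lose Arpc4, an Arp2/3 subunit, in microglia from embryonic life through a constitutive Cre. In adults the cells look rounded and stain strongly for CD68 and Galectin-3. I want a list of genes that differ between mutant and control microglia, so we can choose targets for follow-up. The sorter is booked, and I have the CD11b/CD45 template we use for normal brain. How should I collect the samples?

Best answer: The usual approach is to sort CD11b-high cells and stretch the gate toward higher CD45 to allow for activation. Here that could send your most altered cells to waste and weaken the very differences you want. After developmental Arp2/3 loss, activation genes can rise while identity markers fall, and cells are affected unequally. Microglia can stay CD45-low while splitting into CD11b-high and markedly CD11b-low populations.

I would proceed this way.

1. Gate live, single CD45-positive cells, and exclude CD3, CD19, Ly6C and Ly6G. Do not require P2RY12 or TMEM119, since both can fall.
2. Inspect the entire CD11b range before setting any threshold, locating background with a fluorescence-minus-one control. This step matters most, because no analysis can recover cells you discarded.
3. If there are two populations, gate each within the CD45-low band. Record low/(low + high) for every mouse, along with CD11b and CD45 intensities in each gate. One overall median would hide the split.
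4. For bulk sequencing, collect both populations separately. For single-cell sequencing, collect all CD45-positive cells and assign identity afterward. Look for a cluster with reduced Itgam, which encodes CD11b, high Apoe and Ms4a7, and very low homeostatic gene expression. Ms4a7 also marks border-associated and monocyte-derived macrophages, so claims about origin need fate mapping.
5. Co-stain sections to check that the loss is not a dissociation artifact. Validate IBA1 against nuclear PU.1 in both genotypes, then score CD11b among IBA1-positive cells. If IBA1 is unreliable, use parenchymal PU.1-positive cells. The percentage need not match flow cytometry, because sensitivity differs.
6. Process Cre-only controls alongside the mutants throughout.

Evidence for the split comes from a single knockout model, so run a pilot before paying for libraries. Measure CD45 in that pilot too, since cells can shift slightly and still be CD45-low.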